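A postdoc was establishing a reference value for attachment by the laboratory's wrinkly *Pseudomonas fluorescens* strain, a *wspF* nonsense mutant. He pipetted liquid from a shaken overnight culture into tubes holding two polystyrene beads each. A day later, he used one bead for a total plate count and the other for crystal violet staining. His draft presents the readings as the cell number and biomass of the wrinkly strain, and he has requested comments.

Calling the whole count wrinkly could overstate wrinkly numbers by around half. Excess matrix is costly, and smooth derivatives, probably suppressor mutants, can reach roughly 20 to 40% of colonies after just an overnight culture and a day with beads. Attachment does not filter them out. Support for this range is thin, and it may not carry over to other alleles or static growth, so he should measure his own mixture as follows.

1. Found at least three cultures from separate wrinkly colonies, with no additional liquid passages.
2. Disperse each overnight culture, since drawing only suspended cells may favor smooth ones. Try 10 seconds of sonication at 30% amplitude, and adjust after checking clumps and viability.
3. Plate every inoculum to establish its starting composition.
4. Dilute 1:100 into tubes with two beads, and shake at 28°C for 24 hours.
5. Vortex one bead in a known volume and plate dilutions.
6. Score smooth and wrinkly colonies separately on inoculum and bead plates, beside ancestral colonies of equal age. This is the essential correction.
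7. Stain the second bead in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and measure absorbance at 590 nm.

For each type, colony-forming units (CFU) per bead = colonies × dilution factor × recovery volume / plated volume. He should list total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for each replicate. Comparing the inoculum and harvest fractions reveals the stage at which smooth cells gained ground.

He should also inspect the bead suspension, because a wrinkly clump forms only one colony and exaggerates the smooth share. Restreaking tests whether smoothness is inherited. If origin matters, sequencing distinguishes suppressors, which keep the *wspF* mutation, from revertants or ancestral contaminants, which lack it.

Finally, the stain reflects both types and need not follow CFU. Even the wrinkly count cannot show how a pure culture would perform, since the types may compete or attach together.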